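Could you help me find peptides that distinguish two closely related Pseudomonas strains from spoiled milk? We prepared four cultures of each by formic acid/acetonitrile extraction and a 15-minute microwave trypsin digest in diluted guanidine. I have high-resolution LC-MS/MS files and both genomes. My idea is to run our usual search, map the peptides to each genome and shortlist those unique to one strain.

Secure the identifications before shortlisting. Your quick digest probably left many long peptides that a search allowing two missed cleavages silently excludes, including distinguishing ones.

First, plot charge × (m/z − 1.0073) for all fragmented precursors, including unassigned ones. Abundant masses beyond 3,000 Da suggest unfinished digestion. Next, accommodate about 6,000 Da, widening length and charge ranges, and compare two through five missed cleavages at 1% false discovery rate, continuing if counts climb. Five may double or triple your peptides, though your files must confirm that. Apply the lowest near-plateau limit to both strains, then map.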